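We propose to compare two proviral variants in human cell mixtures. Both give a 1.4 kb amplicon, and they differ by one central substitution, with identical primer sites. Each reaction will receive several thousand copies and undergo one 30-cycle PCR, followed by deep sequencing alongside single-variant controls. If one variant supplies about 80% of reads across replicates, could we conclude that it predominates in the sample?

Review: Miscalled bases are the obvious objection, but the single-variant controls will measure them.

Templates amplified together always raise the question of whether a per-cycle edge has accumulated. With rare proviruses of 0.7–10 kb, length could provide that edge. Even there, compounding guessed efficiencies overstates the damage if the PCR is divided into four purified ten-cycle rounds.

Length competition needs a difference in length, however, and these amplicons have none. They also bind the same primers, so dividing the reaction would have nothing to rescue. The single PCR is appropriate, and a reproducible 80% share would support the conclusion that this variant predominates. I recommend proceeding as proposed.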